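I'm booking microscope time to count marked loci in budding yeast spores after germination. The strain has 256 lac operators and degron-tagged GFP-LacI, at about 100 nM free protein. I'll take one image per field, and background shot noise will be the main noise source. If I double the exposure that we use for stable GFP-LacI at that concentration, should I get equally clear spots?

Bleaching over repeated frames is what people usually fear from longer exposures, but you'll take only one.

Your estimate assumes that a rapidly destroyed binder loads its sites nearly as well as a lasting one. Yet a tight complex can end through the destruction of its protein long before it would have come apart, and the free concentration gives no hint of this.

That probably explains why a degron can make LacI spots around fifteen times weaker under your conditions, although the tag may also impede binding. When background shot noise dominates, a spot r times dimmer needs about r² times the exposure, which here means over two hundredfold. With a mere doubling, expect faint spots and an undercount.

Change the construct before you book. The same background can hide very different occupancies when degradation supplies a second off-rate, so remove the degron and control the background with a weak promoter. Then photograph cells over a range of expression without altering the settings. Use the lowest level at which spots approach their maximum, and set your exposure on those cells.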